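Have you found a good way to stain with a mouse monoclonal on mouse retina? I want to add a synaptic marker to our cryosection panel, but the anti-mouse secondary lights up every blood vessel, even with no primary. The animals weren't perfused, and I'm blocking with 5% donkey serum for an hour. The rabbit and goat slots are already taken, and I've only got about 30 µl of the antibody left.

Your secondary is binding endogenous mouse IgG in the vessels, which donkey serum won't block. I'd switch to a subclass-specific secondary if your monoclonal is IgG1, IgG2a or IgG2b, and add a Fab block.

After the serum, apply unconjugated donkey anti-mouse IgG Fab fragments at about 50 to 100 µg/ml for two hours at room temperature. Wash well, then add your primary as usual. Use monovalent Fab, since whole IgG can capture your primary. Many subclass-specific secondaries are raised in goat and would be picked up by your anti-goat, so choose another host, or apply it last, after the anti-goat step and a normal goat serum block.

Optimize on no-primary sections first, which costs none of your antibody. If vessels still show, there are two good alternatives:

- Precomplex the primary with a fluorescent anti-mouse Fab or nanobody, then quench any excess with normal mouse IgG. This takes only about 1 µg of primary and tolerates BSA in the stock.
- Conjugate the primary directly if it's carrier-free, though this uses more antibody and gives a dimmer signal.

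A hydrophobic ring lets you cover a section with 30 to 50 µl, so at 1:500 your stock will go a long way. For future animals, a brief PBS perfusion removes most of the vascular IgG.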